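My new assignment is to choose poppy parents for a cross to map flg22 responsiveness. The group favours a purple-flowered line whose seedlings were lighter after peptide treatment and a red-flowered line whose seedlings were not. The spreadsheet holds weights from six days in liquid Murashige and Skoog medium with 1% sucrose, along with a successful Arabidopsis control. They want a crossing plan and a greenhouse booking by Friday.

The whole cross depends on the red line really being unresponsive. Sucrose can make a responsive poppy look that way while Arabidopsis still works, so we could spend seasons mapping a medium-dependent difference. The evidence for this is slim, but checking is cheap. I will first give both parents water or 5 µM flg22, with and without 1% sucrose, under otherwise identical conditions. I will weigh at least eight seedlings per group against their matching mocks, then repeat. If both lines are similarly inhibited without sugar, we need different parents.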